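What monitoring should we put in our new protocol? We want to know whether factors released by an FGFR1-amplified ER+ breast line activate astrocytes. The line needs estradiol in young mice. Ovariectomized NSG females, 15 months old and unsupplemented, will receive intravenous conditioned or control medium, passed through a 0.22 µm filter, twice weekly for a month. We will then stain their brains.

Your recipients differ from those in which the line's needs were established, and a condition that restrains growth in one host can fail in another. Old mice can develop ER+ metastases in the body and brain despite ovariectomy and no estradiol, which would ordinarily call for regional imaging and limits on systemic tumor burden.

Such growth has to start from living tumor cells, however, and your filter removes them. However permissive these animals are, you are giving them nothing that can seed a metastasis.

Use your facility's ordinary monitoring for aged mice receiving repeated injections. Record weight, body condition and behaviour, inspect the injection sites, and apply the standard humane endpoints.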